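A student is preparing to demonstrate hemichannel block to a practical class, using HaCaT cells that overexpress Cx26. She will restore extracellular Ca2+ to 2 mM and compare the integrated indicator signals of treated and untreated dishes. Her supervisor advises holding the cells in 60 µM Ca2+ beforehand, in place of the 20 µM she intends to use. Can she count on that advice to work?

Yes. In these cells, starting at 60 µM preserves the broad wave that follows the initial Ca2+ spike, and it allows block to be detected. Starting at 20 µM abolishes that wave, removing much of the area and making treated and untreated dishes harder to tell apart. The reason for the loss is unknown, but the benefit of 60 µM is established. She should equilibrate at 60 µM for 15 minutes at room temperature, take a baseline, restore 2 mM and record for ten minutes, using a validated blocker in the treated dishes.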